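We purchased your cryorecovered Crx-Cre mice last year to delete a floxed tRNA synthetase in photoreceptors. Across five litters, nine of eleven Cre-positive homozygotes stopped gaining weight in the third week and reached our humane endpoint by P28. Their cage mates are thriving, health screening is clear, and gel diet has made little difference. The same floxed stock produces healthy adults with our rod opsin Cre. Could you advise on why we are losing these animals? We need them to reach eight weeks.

The likeliest cause is Cre activity outside the retina, deleting this essential gene in a vital tissue. Please send your stock number so we can confirm the construct, because the 12-kb promoter Crx-Cre also recombines in pigment epithelium and parts of the brain. Neither photoreceptor loss nor the expected pineal expression should be lethal. Germline deletion could contribute by leaving one allele null throughout the body.

Please pause this cross and consult your veterinarian, as supportive care is unlikely to get them to eight weeks. Arrange necropsy and deleted-allele PCR on brain, gut, pancreas, heart and tail, with retina and Cre-negative controls. Uneven deletion suggests ectopic activity, while uniform deletion suggests germline or early embryonic recombination.

If yours is the 12-kb line, switch to the more retina-restricted 219-kb BAC-Crx-Cre, checking it with a reporter and monitoring the first litters' weights. Transmitting Cre through the other parent may fix germline deletion. If postnatal deletion is enough, use your rod opsin Cre, adding a cone driver if needed, or neonatal subretinal AAV-Cre with a rhodopsin kinase promoter to target both.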